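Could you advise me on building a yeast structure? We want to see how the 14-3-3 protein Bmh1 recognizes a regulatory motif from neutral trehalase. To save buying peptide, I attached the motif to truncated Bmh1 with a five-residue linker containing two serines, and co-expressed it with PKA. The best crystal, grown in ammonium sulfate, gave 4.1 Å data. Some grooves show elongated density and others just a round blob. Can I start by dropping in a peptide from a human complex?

Keep that model as one hypothesis, but first find out which serine reaches the pocket. If either linker serine sits two or three residues before the motif's arginines, PKA may phosphorylate it, and the segment may bind backwards. There is little evidence on how common that is, and your side chains will not reveal it.

Begin with maps calculated without peptide. Leave the lone blobs unassigned, since they could be sulfate.

Spend most of your effort on the elongated density. Locate the conserved C-terminal tryptophan in all surrounding subunits, symmetry mates included, because tails often visit another dimer. Follow the connection to the phosphate, note which end of the groove it enters, and count how many residues fit. Allow at most about 3.5 Å per residue between alpha carbons. A long span can eliminate the linker serines, while an unbroken route too short for the trehalase serine favors them.

Next, build every surviving candidate forwards and backwards, refine with the same settings, and compare omit maps and geometry separately for each groove. Where they tie, deposit only supported backbone and phosphate, described as ambiguous.

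Finally, locate the phosphates by mass spectrometry and swap both linker serines for glycine to see whether the density changes. Keep serine and threonine out of later linkers.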